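A marker is known to be exclusive only among the populations in which it was checked. Elsewhere, others may share it.

In Listeria monocytogenes, the PCR pattern called IIb usually indicates lineage I. Fruit packinghouses, however, can harbour plenty of lineage III, some of which carries the same marker gene. Repeating the PCR repeats the mistake, and a sequence-based family tree is needed to expose it.

Similarly, CD115 is often taken to identify macrophages, but in the resting mouse abdomen, apparent dendritic cells carry it too. They swell the macrophage count until a further stain, for RELMα, divides the mixed subset. Each error yields to independent evidence of identity.

**Worked case**

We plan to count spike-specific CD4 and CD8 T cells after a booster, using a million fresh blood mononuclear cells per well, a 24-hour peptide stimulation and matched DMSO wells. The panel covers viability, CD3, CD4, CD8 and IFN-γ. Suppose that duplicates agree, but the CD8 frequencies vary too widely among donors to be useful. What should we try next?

Identity here rests on a single product, measured in a mixed culture. If other cells share that product, every replicate will include them. IFN-γ thus resembles the IIb pattern, and the positive gate may be as mixed as the CD115 one.

The difference is that this assay induces the sharing. Over 24 hours, IFN-γ from specific T cells activates mucosal-associated invariant T (MAIT), γδ and NK cells, which can become the majority of positive cells. MAIT cells are mostly CD8+ and differ in abundance among people, so they add a variable surplus that passes for vaccine memory.

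Adding CD69 would not help, since bystanders express it, and DMSO wells lack the response that sets them off. Instead, shorten stimulation to about eight hours. If 24 must stay, gate live CD3+ singlets to remove NK cells, exclude TCRγδ+ and Vα7.2+CD161-high cells, and only then gate CD4 and CD8. Compare each donor with and without exclusions to learn how much of the spread came from bystanders.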